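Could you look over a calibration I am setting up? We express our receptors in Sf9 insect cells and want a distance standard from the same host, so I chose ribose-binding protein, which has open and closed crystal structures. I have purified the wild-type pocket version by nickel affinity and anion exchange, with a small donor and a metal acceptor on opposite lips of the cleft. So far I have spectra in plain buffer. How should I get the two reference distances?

Establish that your protein opens before giving the buffer spectra an open distance. Maltose-binding protein (MBP), a relative of yours, can emerge from mammalian cells closed even after washing and ion exchange, apparently carrying a host ligand. That evidence is thin and the ligand is unidentified, so for your protein and host this is a possibility to test. Quick release of ribose would not guarantee that another occupant washes out.

1. Add a second construct labeled behind the hinge, at sites that separate on closure. Ribose should lower its efficiency while raising that of your cleft pair.
2. Titrate both. At each concentration, measure the ratio Q of donor fluorescence with acceptor to that without. Measure Q₀ likewise on protein lacking the acceptor site, and calculate E = 1 − Q/Q₀.
3. If both switch fully, keep the pocket. If both sit at their closed values and ignore ribose, suspect an occupied site before changing probes. Your supposed open distance would be wrong by the entire motion.
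4. In that case, weaken the pocket by mutating a residue that contacts the sugar. In MBP, the remedy is W340A, but you will need to find your own substitution. If the pocket must stay intact, try bacterial expression or unfolding and refolding, and repeat the titration.
5. Measure the new Kd and choose ribose using occupancy = [L]/(Kd + [L]). About 35 times Kd gives 97%, which is why W340A MBP needs 10 mM maltose.
6. Assign the open structure only when the response saturates and has roughly the predicted size.
7. Obtain each mean distance by averaging E = 1/[1 + (r/R₀)⁶] over a Gaussian and adjusting its center to match your measurement. Assume a full width at half maximum of 8 Å, then check 6–9 Å. This addresses a modestly compressed change, but it cannot recover a missing state.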